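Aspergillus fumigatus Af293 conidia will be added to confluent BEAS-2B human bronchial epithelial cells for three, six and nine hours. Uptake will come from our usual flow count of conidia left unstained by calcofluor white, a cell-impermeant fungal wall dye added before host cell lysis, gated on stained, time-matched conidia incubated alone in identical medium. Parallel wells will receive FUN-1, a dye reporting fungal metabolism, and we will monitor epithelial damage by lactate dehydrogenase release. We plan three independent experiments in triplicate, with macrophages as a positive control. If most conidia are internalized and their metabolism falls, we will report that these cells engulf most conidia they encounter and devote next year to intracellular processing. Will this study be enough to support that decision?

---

What does an unstained conidium actually tell me? It was either sheltered inside a cell or it bound too little calcofluor to cross the gate. Dye access seems a minor worry, since a small molecule diffuses across ten micrometres in under a second. Host damage is also unlikely to inflate uptake, because leaky cells would admit dye, and lactate dehydrogenase release will flag that.

How much can brightness vary without any uptake? Resting conidia are about 2.5 micrometres across, with rodlets and melanin covering the polysaccharides that calcofluor binds. Over several hours they shed that coat and roughly double in diameter, giving four times the surface, then grow germ tubes. By six to nine hours, conidia incubated alone could easily be several times brighter than resting ones.

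Does time matching correct for this? Only if both populations develop at the same pace, and bronchial epithelial cells can hold back germination of conidia that remain outside them. Those could fall below a gate set on swollen, bright controls. If true uptake were 10% and two thirds of the remainder stayed dim, the assay would report 70%. Counting error on a few thousand events is about one percentage point, so replication would simply reproduce that bias precisely.

Would the other readouts expose it? Arrested external conidia would also show lower FUN-1 activity, apparently confirming intracellular processing. Macrophages really do engulf conidia, so that control would pass either way.

I would not commit next year on this study alone. I see a substantial risk of mistaking extracellular growth inhibition for engulfment, though I cannot say how large the error would be. Make the decision conditional on confocal counts in intact parallel monolayers, using prelabelled conidia and a host membrane marker to establish which are inside. Also stain a co-culture sample after lysis, when every conidium is exposed, to see how many still fall in the supposedly internalized gate.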